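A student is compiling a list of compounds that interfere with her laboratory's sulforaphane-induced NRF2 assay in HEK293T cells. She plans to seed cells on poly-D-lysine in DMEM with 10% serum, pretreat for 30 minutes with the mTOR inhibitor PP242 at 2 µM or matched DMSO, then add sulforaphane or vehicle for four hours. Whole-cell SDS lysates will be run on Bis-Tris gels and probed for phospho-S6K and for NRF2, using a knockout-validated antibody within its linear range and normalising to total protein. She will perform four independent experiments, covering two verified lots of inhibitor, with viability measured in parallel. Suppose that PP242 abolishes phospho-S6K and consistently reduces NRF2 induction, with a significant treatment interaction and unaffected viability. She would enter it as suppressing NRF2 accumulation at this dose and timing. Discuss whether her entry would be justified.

I start by asking what else PP242 does to these cells. Inhibiting the mTOR kinase reduces cap-dependent translation, and NRF2 is a short-lived protein that accumulates through fresh synthesis once sulforaphane disables its KEAP1-mediated destruction. PP242 could therefore blunt induction simply by slowing protein production. At 2 µM it may also inhibit other kinases, and loss of phospho-S6K would not exclude that. Either possibility would undermine a claim of specific signalling between mTOR and NRF2. Her entry, however, only says that the compound suppresses accumulation, and both routes would be real interference with her assay.

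Next I consider whether the band could weaken without the protein becoming less abundant. Movement into the nucleus or an insoluble fraction could mislead with a gentle extraction, but whole-cell SDS lysis should recover those pools. NRF2 migrates anomalously and has notorious cross-reacting neighbours, which the knockout validation addresses. Altered phosphorylation might shift the band slightly, but I have no particular reason to expect it to hide the epitope. A few hours of slower translation should barely change total protein, so the normalisation is reasonable, and detection is within the linear range.

The supporting materials seem harmless too. DMSO can influence redox responses, but it is matched. Serum proteins can bind PP242 or react with sulforaphane, yet serum is the same throughout, and both compounds would have shown activity. Poly-D-lysine is common to all wells and helps retain these loosely attached cells. Direct quenching of sulforaphane seems unlikely, since PP242 has no thiol. Unaffected viability argues against cell death, two verified lots argue against a stray contaminant, and the interaction supports a change in induction beyond a simple baseline offset.

I am confident that the entry would be justified on those results, and she should go ahead as planned. The risk that it misleads is low, because it records an observed effect at a stated dose and timing in her own assay and makes no claim about mechanism.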